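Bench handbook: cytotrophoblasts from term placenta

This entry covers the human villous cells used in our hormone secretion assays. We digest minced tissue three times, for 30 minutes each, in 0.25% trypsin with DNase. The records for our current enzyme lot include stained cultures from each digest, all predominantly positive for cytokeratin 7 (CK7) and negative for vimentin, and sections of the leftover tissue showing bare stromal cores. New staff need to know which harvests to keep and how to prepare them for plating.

Keep all three harvests and finish there. Longer digestion is valuable when gentle opening rounds leave trophoblasts in the tissue, as can happen with early rhesus villi, where the useful cells may arrive from the fourth round onward. Our leftover cores have already lost their trophoblast covering, and the desired cells are in the first three digests. The usual procedure therefore applies.

1. Rinse the minced villi until the wash is nearly clear, because excess blood burdens the later separation.
2. Digest with agitation for 30 minutes at 37 °C in the trypsin and DNase mixture. Trypsin frees the cells, while DNase keeps released DNA from making the suspension viscous.
3. Allow the pieces to sink, transfer the liquid and add serum to 10%. Serum inhibits trypsin and protects the collected cells.
4. Repeat twice with fresh enzyme, then dispose of the residue as human tissue waste. It has no useful reserve of trophoblasts to release.
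5. Spin down the three harvests, resuspend them together and filter through nylon mesh. Removing clumps helps the cells band cleanly.
6. Separate the suspension on the laboratory's standard Percoll gradient for term tissue, which removes much of the debris and most red cells. Recover the cytotrophoblast band and wash out the Percoll.
7. Count viable cells and seed equal numbers per well so that secretion can be compared. Include a coverslip for quality control.
8. Stain that coverslip the next day for CK7, vimentin and nuclei. Accept the batch if at least 90% of all cells are CK7-positive and vimentin-negative, since other cells would distort secretion per well.

When the enzyme lot or the schedule changes, examine the individual digests and the residue again. A weaker enzyme could leave trophoblasts behind at a point where the present one has removed them.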